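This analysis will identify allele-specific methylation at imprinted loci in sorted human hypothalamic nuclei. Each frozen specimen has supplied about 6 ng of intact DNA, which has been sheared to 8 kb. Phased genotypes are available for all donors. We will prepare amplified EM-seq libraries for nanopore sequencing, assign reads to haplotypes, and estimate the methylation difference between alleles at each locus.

The usual preparation denatures DNA in 20% formamide at 85 °C, but with scarce, long fragments this gives less library and more duplicates. Heat probably breaks strands between their adapters. Each allelic estimate would then rest on fewer original molecules, which additional PCR cannot replace.

We will therefore elute the TET2/BGT-protected DNA in 6.6 µL and add 13.4 µL formamide, reaching about 67%. After 10 minutes at 80 °C and immediate chilling, deamination reagents will be added to 100 µL. APOBEC tolerates this formamide without a cleanup. Deaminated DNA will be purified, amplified with KOD One and size-selected with 0.82–0.9 volumes of ProNex beads.

Before testing alleles, we will remove duplicates and count independent molecules per haplotype. An unmethylated spike-in will measure conversion, since neurons carry real non-CpG methylation.

Evidence for improved complexity is limited. We will first split a spare sample between both conditions, use equal PCR cycles, and compare duplicates and CpG coverage at matched depth.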